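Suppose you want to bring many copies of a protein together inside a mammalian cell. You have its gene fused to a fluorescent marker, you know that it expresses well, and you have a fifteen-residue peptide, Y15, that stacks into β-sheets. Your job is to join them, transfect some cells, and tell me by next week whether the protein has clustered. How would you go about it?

Most of us would add the peptide just before the stop codon and look for dots, and both choices can mislead us.

First, Y15 can assemble badly when nothing follows it. So put it at the N-terminus, ahead of a short glycine linker, or follow it with an HA epitope. We don't know why this helps, and the evidence is slim, so try both against the bare-ended version at similar expression.

Second, dots seem to need a cargo that binds to itself. A tetramer gives strong puncta, while a monomer can cluster invisibly. To catch that, measure anisotropy, which drops as neighboring fluorophores pass energy around. Subtract untransfected-cell background from each polarization channel. Take parallel minus G times perpendicular, and divide by parallel plus twice G times perpendicular, where G corrects detector bias. Compare that with untagged protein and a tag broken by a central proline.

A smooth cell with low anisotropy suggests tiny clusters, so confirm by pelleting the lysate. If anisotropy hasn't moved, check tag position and expression.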